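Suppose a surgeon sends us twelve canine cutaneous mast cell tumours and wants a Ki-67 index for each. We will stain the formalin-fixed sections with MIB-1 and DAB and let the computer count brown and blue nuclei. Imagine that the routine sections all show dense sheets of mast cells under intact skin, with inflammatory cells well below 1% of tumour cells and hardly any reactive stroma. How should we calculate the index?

Ask yourselves who owns the brown nuclei. In these tumours, some inflammatory cells and reactive stromal cells pick up the stain, and granulocytes, when they stain, are typically pale. The computer adds them all to the positive count. That can exaggerate proliferation whether you divide by total nuclei or by area, and it is why we flag a score as unreliable when inflammatory cells exceed 10% of tumour cells or reactive stroma is abundant.

Now look at our twelve cases. Inflammatory cells are well below 1%, and reactive stroma is nearly absent. There are too few other cells to matter, however they stain. A pale brown nucleus here almost certainly belongs to a mast cell, so keeping only the darkest nuclei would throw away proliferating tumour cells.

We therefore proceed in the ordinary way. Outline each tumour, avoiding adnexa, larger vessels and any lymphoid follicles. Count every positive nucleus, pale or dark, divide by all nuclei in the outline, and multiply by 100. Send the surgeon those twelve percentages.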